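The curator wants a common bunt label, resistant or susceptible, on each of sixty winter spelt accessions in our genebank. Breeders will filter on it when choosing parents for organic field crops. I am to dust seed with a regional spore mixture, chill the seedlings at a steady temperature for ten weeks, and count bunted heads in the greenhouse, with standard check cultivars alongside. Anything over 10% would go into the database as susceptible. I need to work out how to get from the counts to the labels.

The essential step is to give each accession a field verdict before an indoor count brands it susceptible. In wheat, some bunt genes exceed 10% after this sort of treatment yet pass outdoors against the same mixture. Good checks and well-correlated scores do not expose them. If the long chill and greenhouse conditions are what undermine those genes, spelt carrying them might suffer too, and my label would hide useful parents from breeders.

I will use one spore batch for both settings, at 0.75 g per 100 g of seed. The accessions and a susceptible check will go into a local field in autumn, in two randomized blocks of about 140 plants per plot, with similar numbers indoors. One bunted spikelet makes a head diseased. Then I will compare the calls at 10%, accession by accession.

Matching calls get their label, with the site and inoculum recorded. For accessions that fail only indoors, a provisional entry looks like the fairest choice. I will list them as "passed locally in the field, retest pending" and resow them next autumn.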